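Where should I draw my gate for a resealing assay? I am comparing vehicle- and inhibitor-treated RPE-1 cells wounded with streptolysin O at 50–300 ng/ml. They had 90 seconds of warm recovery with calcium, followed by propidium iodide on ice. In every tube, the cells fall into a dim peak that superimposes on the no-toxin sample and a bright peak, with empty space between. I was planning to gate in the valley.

Dye uptake reflects remaining leakiness, so a valley gate misleads when partly sealed cells shift the dim peak rightward or sit between the peaks. Your dim peaks match the no-toxin sample and the gap is empty, even after brief recovery across doses. Repair here looks all-or-none, so go ahead with the valley.

Keep that gate fixed and compare the percentage of bright cells between treatments at each dose, alongside the no-toxin background. Labs have mixed experience of partial resealing, so look at the overlay again whenever you change cell lines.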